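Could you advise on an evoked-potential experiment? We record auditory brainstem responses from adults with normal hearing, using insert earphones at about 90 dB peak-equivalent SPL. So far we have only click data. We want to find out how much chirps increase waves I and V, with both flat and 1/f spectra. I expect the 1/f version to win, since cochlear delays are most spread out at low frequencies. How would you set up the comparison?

I would expect the flat spectrum to show the greater benefit, even for wave V. Your reasoning assumes that each cochlear region keeps its response size when its timing changes. At high levels, however, the base also responds to low frequencies. A chirp sends these ahead of the high frequencies, and this staggering appears to weaken the basal response. A 1/f tilt strengthens the off-frequency drive and hence the loss, while the apical gain stays at roughly two-fifths for either spectrum. Here is my plan.

First, build a click and a chirp for each spectrum, identical in magnitude spectrum and energy. The chirp should offset a delay of 4.54 × f^(−0.436) ms, where f is in kHz.

Second, and most importantly, measure frequency bands for all four stimuli. Record at your working level without masking, then with spectrally matched noise highpass-filtered at 8, 4, 2, 1 and 0.5 kHz. Successive differences give the bands, and the 0.5 kHz condition supplies the lowest. A simulation from click data would miss the loss entirely.

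Third, line up each band's click and chirp traces. Integrate their absolute amplitudes over approximately 2–5 ms for wave I and 5–9 ms for wave V, moving the windows if necessary.

Fourth, express the change as 100 × (chirp − click)/click, with intervals from resampling participants. Look for negative basal values, which realignment cannot produce, and see whether the band pattern explains your unmasked responses.

Finally, resist redesigning the chirp if wave I disappoints. Retuning is worth considering if the I–V interval declines steadily with band frequency, or if summing on mean wave-I latencies beats summing on wave-V latencies. Both are unlikely, as is help from sex-specific timing. Personal latencies may help, but validate them on trials you did not use to estimate them.

The mechanism is unproven and the sizes are tentative. Measure again if you move toward threshold or include hearing loss.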